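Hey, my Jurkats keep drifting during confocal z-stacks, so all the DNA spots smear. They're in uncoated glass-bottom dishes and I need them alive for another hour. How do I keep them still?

Stick them down with poly-L-lysine, since Jurkats barely adhere to bare glass.

1. Cover the glass with 0.01% poly-L-lysine for 15 minutes, then rinse three times with sterile water.
2. Wash the cells into warm HBSS or serum-free medium, because serum interferes with attachment.
3. Let them settle for 15 minutes at 37°C.
4. Gently replace the liquid with warm imaging medium, adding 20 mM HEPES if you have no CO2.

Cell-Tak is a good fallback. Avoid anti-CD3 coating unless activation is acceptable.

If all the cells still drift together, suspect the stage, so secure the dish and let its temperature settle. If the outlines stay put but the spots smear, they're moving inside the cell, and you need faster stacks with a tighter crop and less averaging.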